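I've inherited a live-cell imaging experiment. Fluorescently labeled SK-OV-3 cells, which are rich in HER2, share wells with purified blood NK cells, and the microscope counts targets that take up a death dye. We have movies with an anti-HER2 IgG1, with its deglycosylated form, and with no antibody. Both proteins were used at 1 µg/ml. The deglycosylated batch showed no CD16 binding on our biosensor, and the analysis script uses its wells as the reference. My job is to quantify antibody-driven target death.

Counting deaths under a microscope doesn't make the effectors any less sensitive. Primary NK cells can kill through a deglycosylated antibody even when binding and NK92 assays show nothing. At this dose it might give around two fifths of the parent's killing, which the script would erase.

First I'll calculate 100 × dead targets/starting targets, and subtract the value for NK cells plus targets without antibody at the same time point. Both proteins get that treatment.

One dose can't tell me how weak the control is, so next I'll titrate both tenfold from 0.0001 to 1,000 ng/ml within each donor. I'll fit the parent with a four-parameter logistic curve. If the control never plateaus, I'll give its top-dose killing and the concentration ratio at equal killing. A shift of a couple of hundredfold is plausible, but that expectation rests on one antibody and target line, so I need my own measurement.

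To test Fc independence, I'll add F(ab')2 wells and antibody-treated targets without effectors. I'll also have the batch checked for remaining glycosylated antibody.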